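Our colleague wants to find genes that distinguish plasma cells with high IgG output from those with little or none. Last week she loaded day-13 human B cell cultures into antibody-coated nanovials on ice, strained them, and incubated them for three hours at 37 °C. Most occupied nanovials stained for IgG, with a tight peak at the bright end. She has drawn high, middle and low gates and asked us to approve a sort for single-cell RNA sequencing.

We recommend repeating the assay first, because the gene list can be no better than the sorting labels. Residual secretion during cold loading spreads IgG among nanovials, where it remains bound, so cells making none can enter a secreting gate. The tight peak also suggests that three hours exhausted the capture sites, merging middle and high producers. Both errors would blur the expression differences, and deeper sequencing would repair neither.

For the repeat, she should bring the chilled cells to about 25 µg/mL unconjugated anti-IgG and only then add them to the nanovials. This soaks up escaped IgG during the hour on ice. Two cold rinses on a 20 µm strainer must follow, so that nothing competes with capture once the cells are warm. She should then stop collection at about 30 minutes.

Because the size of the benefit is not well established, she should include an unblocked sample and stain surface IgM and IgA. If blocking lowers IgG on those cells and spares the bright population, she can redraw the gates and sort.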